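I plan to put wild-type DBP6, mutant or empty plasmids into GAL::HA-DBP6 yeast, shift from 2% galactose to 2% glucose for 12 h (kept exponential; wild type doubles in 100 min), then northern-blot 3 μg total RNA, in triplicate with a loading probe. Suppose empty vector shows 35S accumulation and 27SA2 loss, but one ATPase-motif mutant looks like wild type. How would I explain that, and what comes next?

My first question is whether leftover wild-type Dbp6 could be doing the mutant's work. Twelve hours at 100 minutes per doubling gives about seven doublings, or roughly 150-fold dilution before any degradation. Against a rough 10- to 50-fold initial excess from the GAL promoter, that leaves less than the normal amount, and glucose keeps new synthesis very low.

More decisively, my empty-vector cells have the same carryover and leakage, yet show the defect. A mutant culture that keeps growing would dilute the old protein at least as much. Precursors turn over in minutes, so normal 27SA2 cannot be a remnant from galactose either.

I also wonder whether plasmid expression compensates for a weakened enzyme. That is possible, especially at high copy number, but it would still mean the mutant protein works.

I would conclude that this mutant supports the early processing steps detected by the blot. Either it retains enough ATPase activity, or those steps need little hydrolysis by Dbp6; a motif substitution alone cannot tell me which. Next I would confirm the plasmid sequence and protein level, test growth as the sole copy by plasmid shuffle at several temperatures, and measure the purified mutant's ATPase activity against wild type.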